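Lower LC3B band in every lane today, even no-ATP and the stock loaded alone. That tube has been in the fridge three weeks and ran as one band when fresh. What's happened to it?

It has most likely been clipped by a trace of protease, either carried through the purification or from microbial growth in the tube. A band in the stock alone cannot come from your lipidation reaction, and three weeks at 4 °C is plenty for slow proteolysis.

The exposed ends are the vulnerable parts. Losing the C-terminal tail removes the glycine needed for conjugation, leaving dead protein that can run much like LC3B-II. Losing a tag or a few N-terminal residues may leave it active, but still spoils the measurement. I would retire the tube and do the following.

1. Run the fridge stock beside a frozen aliquot of the same prep, using fresh reducing sample buffer, with a previous lipidated sample if you have one. If only the fridge stock has the extra band, storage is the problem. If both do, suspect the gel or sample buffer, or clipping before freezing.

2. Repeat the reaction with the frozen aliquot, including a no-ATP control. If the lower band now appears only with ATP, you can carry on. If it grows without ATP, incubate LC3B with each enzyme separately to find which carries a protease.

3. Get an intact mass if you want to know where it was cut, as the mass loss usually identifies the end. An anti-tag blot also helps if the protein is tagged.

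4. If you have no frozen stock, make a new prep. Size exclusion is unlikely to separate species this similar. Use protease inhibitors during lysis, and add an ion exchange step before the final sizing column to help remove proteases.

From now on, flash-freeze single-use aliquots with about 10% glycerol, store them at −80 °C and keep thawed material for only a day or two.

Don't rescue today's numbers by subtracting the no-ATP band, because the amount of usable substrate has probably changed too. Check the control lanes on your recent gels to see when this began and which experiments need repeating.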